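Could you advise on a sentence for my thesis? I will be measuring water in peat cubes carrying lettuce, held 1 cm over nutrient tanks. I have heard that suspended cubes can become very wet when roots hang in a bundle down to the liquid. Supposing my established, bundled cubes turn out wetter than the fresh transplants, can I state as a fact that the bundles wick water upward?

No, call wicking the likely explanation. Narrow channels between wet roots can lift water, but your cubes would also differ in age and in having any root contact at all. The pattern itself, under 30% water by volume in some fresh transplants and over 70% with bundles, is known for 'Euro' chrysanthemums in humid air, so check it in lettuce.

View the roots without raising the cubes, as raising them can make bundles. Sort cubes into those with no immersed roots, separate roots or a continuous wet bundle. Oven dry spares of each kind, early and after establishment, and calculate percent water as 100 × grams lost / cubic centimetres of cube. Report each kind's frequency, moisture and age.

A causal claim needs a further step. Match bundled cubes for age, gap and moisture, hold the roots apart but still immersed in a random half, and probe for several days. Drying relative to the untouched half would point to the bundles.

With your present design, report any association you find and write that it probably reflects wicking.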